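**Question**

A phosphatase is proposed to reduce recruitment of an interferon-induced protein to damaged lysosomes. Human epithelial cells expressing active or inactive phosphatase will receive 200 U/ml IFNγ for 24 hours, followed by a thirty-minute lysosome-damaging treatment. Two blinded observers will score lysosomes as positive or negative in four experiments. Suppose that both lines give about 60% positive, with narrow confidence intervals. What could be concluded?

**Model answer**

The comparison rests on one large input and a threshold score. When an output saturates before the underlying process does, equal outputs need not mean equal activity. Thus a defective Borrelia strain can equal its parent in immunodeficient mice, probably because bacterial numbers level off, although a smaller inoculum exposes the defect.

Here IFNγ is analogous to the inoculum, and may induce enough protein to outstrip the phosphatase. The plateau could lie at 60%, and lysosomes that have lost much of their signal would remain positive. Blinding and precision correct neither problem, so rejecting the proposal risks a false negative. We could conclude only that the positive fraction was unchanged at this dose.

Strong induction and percent-positive scoring can conceal a kinase's inhibition of GTPase loading in mouse fibroblasts, where about 0.3 U/ml reveals it. Whether these human cells behave similarly must be tested. Titrate IFNγ from zero through 0.1–200 U/ml to locate their own threshold. Compare the lines from there up the rising curve, confirming similar expression of the induced protein. Select damaged lysosomes with an independent marker, and measure background-subtracted intensity on each. Accept the negative only if intensities agree throughout that responsive range.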